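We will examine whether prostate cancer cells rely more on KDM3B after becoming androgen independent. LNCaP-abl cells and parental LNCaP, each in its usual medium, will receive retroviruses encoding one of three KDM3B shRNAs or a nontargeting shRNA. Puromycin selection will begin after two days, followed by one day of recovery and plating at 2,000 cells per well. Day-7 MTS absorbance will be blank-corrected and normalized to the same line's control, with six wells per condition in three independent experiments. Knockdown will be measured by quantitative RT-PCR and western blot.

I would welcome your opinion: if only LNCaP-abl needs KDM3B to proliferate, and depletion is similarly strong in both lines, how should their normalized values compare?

Normalizing each line to its own nontargeting control removes differences in attachment and MTS signal per cell, so each value mainly reflects how much growth was lost through knockdown.

One concern is that a hairpin could slow growth by silencing another transcript or burdening the RNA interference machinery. To mislead you, that effect would have to be substantial, selective for abl and shared by the different hairpins. Three distinct sequences are unlikely to hit the same unintended target, while the general burden of infection and hairpin expression is largely shared by the control. A single odd hairpin is quite possible, but it should stand out because its effect would not track KDM3B depletion.

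The lines also grow in different media and possibly at different rates, and a line that barely divides cannot show much inhibition. However, parental LNCaP should manage roughly three doublings in a week in its usual medium. Halving that growth rate would leave about 35% of the control signal, so a substantial dependence would be easy to see. Starting from 2,000 cells, the wells are also unlikely to become crowded enough to hide it.

You should therefore expect the normalized values to be clearly lower in LNCaP-abl than in parental LNCaP. Parental values should stay near 1, or 100% of control, while abl values should fall below 1 with each hairpin that depletes the protein well. The size of the drop depends on how complete the requirement is, but as a rough illustration, losing one doubling over the week would give 0.5 and losing two would give 0.25. That pattern, with comparable depletion on the westerns, would support greater reliance on KDM3B in abl, with each line growing in its usual medium.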